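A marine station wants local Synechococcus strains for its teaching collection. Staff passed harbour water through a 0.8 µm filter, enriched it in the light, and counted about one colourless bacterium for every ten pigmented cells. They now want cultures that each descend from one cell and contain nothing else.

Cells enter drops randomly, so with mean λ (concentration times volume), exp(−λ) of drops lack Synechococcus. With r contaminants per cyanobacterium, exp(−λr) start clean. Choosing λ = 1 therefore leaves 37% empty and, here, 90% clean.

Staying clean requires immobility, which soft agar probably cannot provide, yet lone cells often need other bacteria's chemical support. So embed live helpers, such as Alteromonas, in soft agar, overlay a 0.2 µm filter, spot 10 µL drops, and dry them completely. Chemicals cross, but nothing swims. Colony counts matching λ support single-cell origin. Confirm purity by DNA staining.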